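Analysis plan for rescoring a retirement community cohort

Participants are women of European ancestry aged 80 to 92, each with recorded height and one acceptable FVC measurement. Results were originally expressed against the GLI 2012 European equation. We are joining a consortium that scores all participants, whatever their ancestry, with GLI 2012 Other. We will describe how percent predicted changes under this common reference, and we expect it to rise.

Scores can unexpectedly fall when a pooled reference is refitted with constant group weights and absorbs an ancestry mix that shifts with age. That apparently happens with GLI 2023, whose FVC overtakes the European prediction at about 78 in women and 91 in men. Our target, however, is GLI 2012 Other, which shares the European age curve at a lower level, so no crossover can occur. We will convert as usual, multiplying each score by European prediction / Other prediction, and report the same proportional increase at every age.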